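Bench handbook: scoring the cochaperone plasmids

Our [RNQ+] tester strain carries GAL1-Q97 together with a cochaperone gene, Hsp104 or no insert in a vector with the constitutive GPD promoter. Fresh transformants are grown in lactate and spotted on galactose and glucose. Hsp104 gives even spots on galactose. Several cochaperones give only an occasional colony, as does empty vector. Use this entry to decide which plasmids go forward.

1. Check the promoters. When suppressor and polyQ are both galactose-induced, aggregation can outrun protection, leaving scattered colonies unless cells first spend a night in galactose. GPD supplies our candidates before Q97 appears, so that race is absent.
2. Keep spotting directly from lactate at equal densities, because the candidate proteins have already accumulated.
3. Compare the glucose spots, since they verify loading.
4. Advance plasmids that reproducibly outgrow empty vector on galactose. Score the others as negative, because occasional colonies at the empty-vector frequency are ordinary background.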